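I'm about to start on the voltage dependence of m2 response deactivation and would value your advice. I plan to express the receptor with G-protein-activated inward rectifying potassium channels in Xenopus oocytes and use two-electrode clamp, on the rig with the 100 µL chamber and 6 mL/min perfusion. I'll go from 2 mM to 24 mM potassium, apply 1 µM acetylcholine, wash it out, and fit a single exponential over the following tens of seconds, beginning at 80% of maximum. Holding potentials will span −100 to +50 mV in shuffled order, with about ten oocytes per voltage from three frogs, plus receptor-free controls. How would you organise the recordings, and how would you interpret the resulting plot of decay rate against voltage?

Let's start with washout: 100 µL at 6 mL/min turns over in about a second. Lingering acetylcholine wouldn't cancel across voltages if affinity changes, but even hundredfold dilution takes only roughly five seconds. Starting at 80% skips much of that lag, so exchange is unlikely to govern a decay lasting tens of seconds.

What else changes with voltage? In 24 mM potassium, reversal lies near −35 to −40 mV, where we lose the signal. Above that, rectification makes responses small, so drift matters more. That limits precision without undermining the comparison.

We should also remember that decay includes both agonist release and G-protein shutoff. Receptor-free oocytes cannot separate these, although that only matters if we claim a dissociation constant.

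So we go ahead. At each shuffled voltage, we let the high-potassium baseline settle, apply acetylcholine to a plateau, wash to baseline and fit with an offset. We skip voltages near reversal, time exchange with a potassium step, and repeat −80 mV to check rundown. We read the plot as the voltage dependence of response deactivation, probably faster with depolarisation because m2 agonist affinity falls. Assigning that specifically to the receptor would take a comparison with another receptor driving the same channels.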